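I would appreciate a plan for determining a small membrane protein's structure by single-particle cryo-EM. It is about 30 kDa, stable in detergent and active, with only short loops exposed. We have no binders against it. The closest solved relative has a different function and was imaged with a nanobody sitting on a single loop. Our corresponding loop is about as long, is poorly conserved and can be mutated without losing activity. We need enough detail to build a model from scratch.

Graft the relative's nanobody-binding loop onto your protein, together with the nearby residues that support it. Splice where the superposed backbones agree, preserving helical register without linkers. Give the nanobody a framework compatible with NabFab, a universal anti-nanobody Fab, then assemble the complex with NabFab and its elbow-stiffening nanobody. The advantage is rigidity: even carefully designed BRIL fusions can hinge, so aligning on their Fab blurs the target. Few precedents exist, so confirm normal activity and look for side chains in your protein's own helices. Keep BRIL as the fallback.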